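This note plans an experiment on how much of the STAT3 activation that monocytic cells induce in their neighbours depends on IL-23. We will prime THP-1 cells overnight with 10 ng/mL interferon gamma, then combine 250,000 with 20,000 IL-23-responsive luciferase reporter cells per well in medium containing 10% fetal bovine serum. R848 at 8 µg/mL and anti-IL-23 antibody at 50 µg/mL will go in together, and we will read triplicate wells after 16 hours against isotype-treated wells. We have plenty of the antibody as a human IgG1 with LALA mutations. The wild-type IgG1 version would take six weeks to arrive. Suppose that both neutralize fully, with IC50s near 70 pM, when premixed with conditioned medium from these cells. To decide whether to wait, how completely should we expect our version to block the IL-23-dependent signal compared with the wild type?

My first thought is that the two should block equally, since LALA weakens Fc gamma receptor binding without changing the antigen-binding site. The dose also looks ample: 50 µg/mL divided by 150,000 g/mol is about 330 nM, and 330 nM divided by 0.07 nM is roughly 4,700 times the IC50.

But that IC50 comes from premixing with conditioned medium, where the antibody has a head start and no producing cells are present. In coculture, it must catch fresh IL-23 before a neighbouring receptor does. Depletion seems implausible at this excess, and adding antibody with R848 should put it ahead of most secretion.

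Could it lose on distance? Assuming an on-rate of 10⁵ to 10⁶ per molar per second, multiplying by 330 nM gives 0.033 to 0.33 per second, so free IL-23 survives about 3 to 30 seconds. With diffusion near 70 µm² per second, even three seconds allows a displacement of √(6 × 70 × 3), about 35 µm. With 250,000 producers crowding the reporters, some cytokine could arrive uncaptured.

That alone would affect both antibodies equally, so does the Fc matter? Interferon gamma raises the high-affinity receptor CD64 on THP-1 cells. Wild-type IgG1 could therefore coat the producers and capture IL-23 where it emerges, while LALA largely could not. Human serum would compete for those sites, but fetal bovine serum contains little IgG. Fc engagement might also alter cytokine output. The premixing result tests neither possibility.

But would a difference in potency still show at our dose? Suppose, pessimistically, that coculture without anchoring raises the IC50 a hundredfold, from 70 pM to 7 nM. Our 330 nM is still about 47 times that, and a simple inhibition curve leaves 1/(1 + 47), or roughly 2%, of the IL-23-dependent signal. The wild type could at best remove that remainder, which triplicates would hardly resolve.

The capture times point the same way. Some molecules will reach a neighbour, but the free pool represents at most about half a minute of secretion, whereas in isotype wells it builds up for hours. Anchoring could therefore matter at low antibody concentrations while making almost no difference at ours. Any Fc effect on cytokine output would only complicate our question, so it gives me no reason to prefer the wild type.

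I expect essentially complete blockade with either version, and would run the experiment now with our LALA stock at 50 µg/mL against an Fc-matched isotype. I cannot predict the exact coculture IC50, but with this margin I am confident that waiting six weeks would gain us nothing useful.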